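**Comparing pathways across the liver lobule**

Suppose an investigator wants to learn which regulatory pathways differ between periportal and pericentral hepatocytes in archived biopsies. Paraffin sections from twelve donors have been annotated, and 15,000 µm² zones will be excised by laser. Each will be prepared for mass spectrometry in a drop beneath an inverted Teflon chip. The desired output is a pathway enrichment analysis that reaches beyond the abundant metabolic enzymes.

The conventional choice is a low-input buffer containing dodecyl maltoside (DDM), but in this format it tends to shorten the protein list. Teflon and minimal contact probably leave few adsorption losses to rescue, and depth declines as DDM increases. Scarce proteins generally disappear first, leaving regulatory pathways with too few measured members to test. Imputation cannot restore them.

Preparation should therefore begin with buffer alone. Immerse each zone in 13 µL of 25 mM triethylammonium bicarbonate and invert over chilled wells. Heat with the block open (90 °C, 40 minutes), cool for five minutes, and digest in the suspended drop with 2.5 µL of 10 ng/µL trypsin/Lys-C (37 °C, one hour). Acidify, desalt and search without fixed cysteine alkylation. Then compare zones within donors, using the quantified proteins as the enrichment background.

Support for omitting DDM is narrow and inconsistent across laboratories, so first pilot 0% and 0.02% on at least five matched liver zones each, searched apart. Inspect membrane proteins by absolute count, since detergent can raise their share while lowering the total.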